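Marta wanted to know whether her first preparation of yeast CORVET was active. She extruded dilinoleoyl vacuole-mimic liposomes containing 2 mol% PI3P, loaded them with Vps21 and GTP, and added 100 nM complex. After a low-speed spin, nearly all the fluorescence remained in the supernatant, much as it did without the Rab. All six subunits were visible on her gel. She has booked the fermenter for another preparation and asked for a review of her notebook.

A CORVET tethering signal depends on the lipids as well as the protein, and efficient tethering takes about 10 mol% PI3P. Marta supplied a fifth of that, so her preparation may be fine. She should raise long-chain PI3P to 10 mol%, remove eight percentage points of PC and retain every other component of her dilinoleoyl mixture. A simple PC/PE background fails even with that much PI3P. The exact threshold is uncertain and can be checked by titration, but first she should retest the same protein against buffer-only and Rab-free controls.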